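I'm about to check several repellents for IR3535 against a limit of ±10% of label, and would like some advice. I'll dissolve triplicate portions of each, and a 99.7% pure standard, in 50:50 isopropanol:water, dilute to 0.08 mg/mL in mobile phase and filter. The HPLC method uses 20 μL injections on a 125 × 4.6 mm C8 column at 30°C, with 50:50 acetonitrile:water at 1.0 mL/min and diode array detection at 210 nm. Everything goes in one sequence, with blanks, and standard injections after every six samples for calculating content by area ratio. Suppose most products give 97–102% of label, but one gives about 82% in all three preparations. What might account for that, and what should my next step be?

At 210 nm the detector responds mainly to the amide of whatever IR3535 reaches the flow cell, along with any other absorber eluting at that time. Without IR3535, there would be only baseline or an excipient peak. A co-eluting preservative or fragrance would normally add area, so it is a poor explanation for a low result unless it distorts the integration. Stable bracketing standards and the other products' results also argue against a calibration fault, and the standard's 0.3% impurity is trivial. The cause is therefore probably specific to this product.

One possibility is incomplete extraction. A waxy cream or encapsulated formulation could retain analyte in material that is filtered off, and could do so reproducibly in all three preparations. Holding back 18% is unlikely for a spray or a fully dispersed lotion, since IR3535 dissolves readily in aqueous isopropanol, but it is credible if lumps or residue remain.

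Another is a mismatch of units. If an alcoholic product labelled by weight were sampled by volume and assumed to have a density of 1 g/mL, a true density of roughly 0.85 g/mL would explain most of the gap. Weighing portions against a weight-based label eliminates this explanation.

Otherwise, the product really contains too little, through a manufacturing error or ester hydrolysis during storage. The resulting acid would elute earlier, so an extra early peak would suggest degradation, although its absence would not exclude it.

The likeliest reading is a real shortfall, well below the 90% limit. The next step is to check the label units, calculation and chromatogram, then repeat the assay on well-mixed product with fresh standard, a spiked portion and a more exhaustive extraction, such as sonication in neat isopropanol. The stronger extraction matters because a spike can be recovered while the original analyte stays trapped. If recovery is about 98–102% and content remains near 82%, the sample should be reported as outside the limit, with a second container tested before generalising to the batch.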